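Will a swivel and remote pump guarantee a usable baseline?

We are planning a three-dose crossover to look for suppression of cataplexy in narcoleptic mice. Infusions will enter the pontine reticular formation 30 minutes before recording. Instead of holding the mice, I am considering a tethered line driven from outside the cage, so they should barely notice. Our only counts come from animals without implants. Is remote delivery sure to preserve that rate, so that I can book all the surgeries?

Try the pump with vehicle in four to six mice before booking the rest. No, remote delivery is not sure to work.

In narcoleptic mice, a pontine implant combined with vehicle infusion shortly before recording can wipe out almost all arrests. If that happens in an unchecked cohort, all three doses and the control could sit near zero, however good the drug is. Handling stress might be responsible, but so might disturbance of the brainstem itself. With the cause unsettled, your pump is a reasonable first attempt and no more.

Pick mice with dependable arrests and film them before implantation, after recovery with nothing infused, and after remote vehicle delivery. Aim for two sessions at each stage, and track wheel use. A fall confined to infusion nights makes habituation or a longer delay worth trying. A fall with the implant alone makes longer healing, smaller hardware or another trajectory worth trying. Those changes also need retesting.

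If vehicle nights give frequent, steady arrests, power the crossover from that rate. If they stay nearly empty, move the dose series to another route.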